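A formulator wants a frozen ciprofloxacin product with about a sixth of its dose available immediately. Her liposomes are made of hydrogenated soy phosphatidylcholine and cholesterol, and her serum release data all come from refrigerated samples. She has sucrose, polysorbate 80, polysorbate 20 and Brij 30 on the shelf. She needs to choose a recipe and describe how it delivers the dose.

**1. Can she use any of the three surfactants if she includes sucrose?**

She cannot. Polysorbate 80 agglomerates the lipid during freeze-thaw despite the sugar, which refrigerated samples cannot reveal. Polysorbate 20 and Brij 30 are compatible, although Brij 30 enlarges the vesicles.

**2. What should she prepare first?**

She should combine 12.5 mg/mL drug, 90 mg/mL sucrose and 0.1% polysorbate 20, wait thirty minutes, and freeze 1 mL portions in liquid nitrogen. After thawing at room temperature, she should vortex, assay promptly, and reject vials that settle or cloud within half an hour. Because the recipe is lightly replicated, she should also run neighboring concentrations, an unfrozen control and a frozen control without surfactant.

**3. Would extra free drug at thirty minutes show faster release?**

That alone would not, because surfactant mainly enlarges the initial burst. Freezing crystallizes the retained drug, roughly halving its release rate. She should report the starting free percentage, R0, separately from 100 × (R30 − R0)/(100 − R0), where R30 is the percentage free at thirty minutes.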